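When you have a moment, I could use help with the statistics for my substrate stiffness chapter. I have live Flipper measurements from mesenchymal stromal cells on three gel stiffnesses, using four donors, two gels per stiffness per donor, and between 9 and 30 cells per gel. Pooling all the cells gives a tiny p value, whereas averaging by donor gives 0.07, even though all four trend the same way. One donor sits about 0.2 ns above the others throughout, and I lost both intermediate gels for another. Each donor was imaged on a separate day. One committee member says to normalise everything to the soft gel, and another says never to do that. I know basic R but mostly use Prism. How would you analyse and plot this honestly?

I would fit a mixed model to the unnormalised lifetimes, with donor as a random effect. Pooling cells exaggerates your evidence because cells sharing a gel and donor aren't independent. Your 0.07 may be fair, but check that it came from a test matched by donor, since ordinary ANOVA counts that 0.2 ns offset as noise.

In Prism, average cells within each gel, then average the duplicate gels. Enter donors as rows and stiffnesses as columns, leaving the missing value blank. Choose repeated measures one-way analysis with the mixed-effects option, which keeps the incomplete donor, followed by Dunnett's comparisons against soft. That is sufficient for a thesis.

To retain gel variation in R, use one row per gel, load lmerTest and fit lmer(lifetime ~ stiffness + (1|donor) + (1|donor:stiffness), data = gels), with stiffness as a factor. The last term lets donors respond differently, and emmeans gives the contrasts and confidence intervals. With four donors you may get a singular fit, in which case I would report the simpler Prism analysis. A trend test on log stiffness is reasonable if that was your original hypothesis, but otherwise label it exploratory.

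Both committee members have a point. Baseline differences need handling, and the model does that. Dividing by soft and then testing as usual wrongly treats that group as having no variance, so keep baseline correction for display.

Plot raw lifetime against stiffness, with one colour per donor, faint cells, larger gel means and lines joining donor means, leaving the missing condition visibly absent. In a second panel, show each donor's difference from soft in nanoseconds, with the estimated effect and 95% confidence interval.

Lead the text with that effect size and the agreement across all four donors, then give the exact p value, even if it stays at 0.07. Mention the lost gels, and explain that donor and imaging day are confounded, so the high donor could reflect either biology or that day's conditions.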